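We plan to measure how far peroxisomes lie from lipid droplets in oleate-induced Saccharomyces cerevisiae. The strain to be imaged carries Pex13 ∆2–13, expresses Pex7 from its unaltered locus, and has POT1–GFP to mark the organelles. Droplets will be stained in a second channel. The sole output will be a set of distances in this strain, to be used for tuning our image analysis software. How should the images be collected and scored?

Cultures will be induced as usual and imaged at native Pex7 levels. We will collect two-channel stacks, locate the center of each GFP punctum, and measure its distance to the nearest droplet edge. Detection thresholds will stay fixed across cultures, and distances will be summarized per cell and then per culture.

This allele needs extra care when the question is whether the deleted KPWE motif contributes to import. In oleate, its PTS2 import looks normal with the usual supply of Pex7, yet becomes markedly defective with about a tenth as much, a level at which wild type still works. A claim that the motif is dispensable would therefore call for a retest with reduced Pex7 and a look at Pex7 in the membrane fraction.

Our output involves no such claim. POT1–GFP only has to show where the peroxisomes are, and it does so in this strain at native expression. Reducing the carrier would merely degrade the marker. We will leave PEX7 unaltered and proceed with the distance measurements.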